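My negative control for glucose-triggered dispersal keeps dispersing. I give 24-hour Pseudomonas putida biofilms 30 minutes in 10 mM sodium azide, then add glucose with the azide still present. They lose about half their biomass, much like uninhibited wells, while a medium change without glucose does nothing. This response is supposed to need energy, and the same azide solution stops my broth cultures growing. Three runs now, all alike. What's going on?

Most likely the azide isn't de-energizing your biofilms. Your 10 mM is only 0.065%, a preservative dose, and silencing an established biofilm can take several percent for a couple of hours. Stopping growth takes much less inhibition than stopping a brief response that uses existing proteins. P. putida has a branched respiratory chain, including a cyanide-insensitive oxidase that also tolerates azide, and it oxidizes glucose in the periplasm, feeding electrons straight into that chain. Your trigger may therefore be supplying the energy too.

The dose for P. putida is uncertain, so titrate 0.5 to 10% (w/v) in buffered medium, following ATP or a lux reporter over time. Use the lowest dose and shortest pretreatment that hold the signal at background, and keep it present with the glucose. Check that azide alone preserves biomass, that equimolar NaCl doesn't block dispersal, and that dispersal returns after washout. These amounts are highly toxic, so use a hood and rinse before any acid step.

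Alternatively, switch to CCCP, which collapses the proton gradient whichever oxidase is working. Pseudomonads pump it out well, so try 50, 100 and 200 µM for 30 minutes and keep it present with the glucose. Include matched DMSO and CCCP without glucose, because energy loss can itself detach P. putida. On the same plate, run untreated and azide wells, and measure ATP in sister wells with a luciferase assay just before and about ten minutes after adding glucose. If ATP persists or rebounds under 10 mM azide, while CCCP depletes it and blocks dispersal, you have your explanation and a working control. Resazurin is a poor substitute here because uncoupled cells can keep reducing it.

The next possibility is acidification. Glucose oxidation produces gluconic acid, which could loosen the biofilm in weakly buffered medium and wouldn't appear in your medium-change control. Check the pH of the wells after dispersal, and if it has dropped, repeat with 50 mM MOPS at pH 7. If you're adding tens of millimolar glucose or more, also test equimolar L-glucose as an osmotic control.

If dispersal persists with ATP depleted and pH steady, the release step may need little energy. In P. putida, falling c-di-GMP frees the protease LapG to cut the adhesin LapA, and that cleavage needs no ATP. A lapG mutant would test this route.

Should both inhibitors prove troublesome, fall back on biofilms held at 4°C alongside formaldehyde-fixed ones, each with its own no-glucose control. Those will show whether active cells are needed, though they won't isolate energy as the requirement.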